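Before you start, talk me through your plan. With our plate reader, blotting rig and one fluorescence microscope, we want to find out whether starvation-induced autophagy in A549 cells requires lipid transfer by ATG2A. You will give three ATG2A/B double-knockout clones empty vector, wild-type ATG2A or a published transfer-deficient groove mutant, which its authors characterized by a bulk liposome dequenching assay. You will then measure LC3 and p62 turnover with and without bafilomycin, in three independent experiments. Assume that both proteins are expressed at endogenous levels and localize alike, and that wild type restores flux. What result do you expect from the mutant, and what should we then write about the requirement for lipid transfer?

The prediction follows from how a phagophore grows. It needs millions of phospholipids within minutes, and ATG2 is thought to supply much of this from the ER through a long hydrophobic groove. With both paralogues absent, phagophores fail to mature, p62 accumulates and LC3 is still lipidated. High LC3-II alone therefore says little, and the informative quantity is the increase caused by bafilomycin during starvation. A mutant with an obstructed groove should behave much like empty vector, with raised LC3-II and p62 and little further increase.

Several explanations for such a failure are already excluded. Matched expression and localization dispose of instability and mistargeting, while wild-type rescue in three clones shows that the defect is reversible and that the assay can detect recovery.

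The harder issue is what transfer-deficient means. Bulk dequenching reports the movement of fluorescent lipids between artificial membranes, and the signal depends on membrane binding and tethering as well as passage along the groove. It also need not reflect the sustained flow through an assembled bridge in a cell. The mutant might retain enough activity to support autophagy, so rescue would not show that transfer is dispensable. Conversely, groove substitutions could disturb tethering or coupling to ATG9A without changing where the protein appears under a microscope. Normal localization makes gross misfolding unlikely but leaves that subtler possibility open, and further turnover blots cannot resolve it.

The experiment should go ahead as planned, with little or no rescue as the expected result, although that prediction rests on the mutant being as impaired in cells as on liposomes. If so, the text should read: "A groove mutant impaired in lipid transfer in vitro failed to restore starvation-induced flux despite normal expression and localization, supporting a requirement for ATG2-mediated lipid transfer in A549 cells." The remaining risk is that the mutation disables a second function, which is why "supporting" is justified and "demonstrating" is not.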